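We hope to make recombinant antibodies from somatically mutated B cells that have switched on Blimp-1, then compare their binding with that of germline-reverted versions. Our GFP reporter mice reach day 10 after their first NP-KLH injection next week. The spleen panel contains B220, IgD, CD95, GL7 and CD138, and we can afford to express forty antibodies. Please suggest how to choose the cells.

Spread your forty antibodies across three B220-positive, IgD-low, CD95-positive fractions: GL7-positive GFP-dim, GL7-positive GFP-bright, and GL7-low or negative GFP-bright. Requiring high GL7 would cost you the third, which is mutated but seems to have shed the marker while maturing. Ignoring GL7 would spend your budget on GL7-negative dim cells, which mostly have nothing to revert, so leave those out.

This pattern is not established for NP-KLH. Sequence several cells from all four fractions before ordering constructs, and let your binding assay establish specificity.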